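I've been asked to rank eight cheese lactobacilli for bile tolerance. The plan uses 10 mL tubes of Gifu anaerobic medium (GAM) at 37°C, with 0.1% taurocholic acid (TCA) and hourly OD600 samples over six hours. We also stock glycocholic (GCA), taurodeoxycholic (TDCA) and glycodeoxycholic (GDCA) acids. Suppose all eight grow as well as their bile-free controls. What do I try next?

My instinct is to swap in a harsher salt and leave the percentage alone. But that changes an ingredient while assuming the broth will handle as before. Any method of repeated sampling fails if the new mixture stiffens partway through, and inspecting it at setup won't reveal that.

GDCA is the tempting choice, and it is also the one with this history. I could end up ranking isolates by what my pipette happened to pick up, without even knowing which way each reading was wrong.

The fact to remember is that GAM with 0.1% GDCA can slowly set. It rests on a single report, with no known mechanism. I couldn't have guessed it from the deoxycholate core, since TDCA has that too and works at 0.1%, along with GCA and TCA. So my next round will use TDCA at 0.1% and GDCA at 0.05%, a level that permits the six-hour assay. First I'll run inoculated and sterile tubes for the whole period, tilting and pipetting every hour. Anything that thickens gets a lower concentration and another pilot.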